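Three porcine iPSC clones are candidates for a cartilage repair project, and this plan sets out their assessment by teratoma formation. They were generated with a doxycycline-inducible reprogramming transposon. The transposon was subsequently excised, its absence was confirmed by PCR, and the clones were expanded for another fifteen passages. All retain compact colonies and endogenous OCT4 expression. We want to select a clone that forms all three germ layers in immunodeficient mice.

Each clone will undergo a conventional assay with no doxycycline. Extended induction followed by a harvest about a week after withdrawal is meant for cells that still rely on inducible factors, whose grafts can collapse when dosing ends. Our clones no longer contain the cassette and have continued to self-renew since its removal, so that cause of regression is absent.

We will inject equal cell numbers subcutaneously, assign mice to clones at random and record tumor diameters twice a week. Grafts will grow uninterrupted until the approved size limit or the final study day, unless an animal's condition calls for earlier collection.

A reader blinded to clone identity will examine sections from several levels of each tumor. Morphology will be supported by βIII-tubulin for ectoderm, smooth muscle actin for mesoderm and SOX17 for endoderm, with a pig-specific marker confirming origin. For each clone, we will tabulate tumor incidence, time to detection and lineages found. Clones showing all three lineages in pig tissue will advance to cartilage differentiation.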